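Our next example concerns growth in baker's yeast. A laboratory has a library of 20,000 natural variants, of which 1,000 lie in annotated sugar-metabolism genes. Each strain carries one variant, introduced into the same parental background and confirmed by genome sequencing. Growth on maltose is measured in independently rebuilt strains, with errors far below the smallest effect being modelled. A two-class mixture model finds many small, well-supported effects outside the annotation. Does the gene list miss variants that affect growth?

You may remember that this pattern needs care in livestock data. There, variants are inherited together in long blocks, and a small effect is hard to pin on any one of them. BayesRC can then credit outside SNPs with effects that really belong to annotated neighbours. The misplaced effects may number hundreds or thousands, so you would simulate on your own genotypes before interpreting them.

Now look at how these strains were built. Each differs from the parent at a single site. An outside variant never travels with an annotated one, so it has no annotated effect to borrow. The measurements are also precise enough to resolve the small effects individually. There is no reason to run simulations for leakage through linkage here.

We can read the result in the ordinary way. The list does miss variants that affect growth. Report those with high inclusion probabilities, along with their effect estimates and intervals. For enrichment, divide the annotated non-zero count by 1,000, divide the outside count by 19,000, and take the ratio of the two rates.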